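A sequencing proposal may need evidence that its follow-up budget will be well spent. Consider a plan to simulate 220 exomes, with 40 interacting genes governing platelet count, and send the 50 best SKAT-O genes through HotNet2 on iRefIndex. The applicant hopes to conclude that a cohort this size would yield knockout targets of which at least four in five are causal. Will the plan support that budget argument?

1. Replace the top-50 input with genes whose false discovery rate is under 0.5, taking the top 20 when fewer pass. Heating 50 leaves less than half of the output causal, so the present plan would direct most knockouts at irrelevant genes.
2. Score the selected genes as −log p and the others as zero. Resist tightening the rate to 0.05, which loses true targets or falls below HotNet2's 20-gene minimum.
3. Lower the promised yield. Even with the better input, a couple of hundred subjects gives only about one causal gene per two reported, well short of four in five.
4. Simulate a cohort about four times larger as well, because precision there can reach roughly 90%.
5. Set the edge threshold, δ, without consulting the planted genes. The figures above assume the best δ, which the real project will be unable to identify.
6. Cost the proposal from those runs. Either recruit more subjects or budget for half or more of the targets to be false.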